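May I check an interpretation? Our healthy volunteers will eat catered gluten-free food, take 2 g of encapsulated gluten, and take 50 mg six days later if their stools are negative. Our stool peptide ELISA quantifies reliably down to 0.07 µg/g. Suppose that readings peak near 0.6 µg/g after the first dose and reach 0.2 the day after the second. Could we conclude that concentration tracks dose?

Many would suspect assay noise, but 0.2 is comfortably above your quantification limit. My concern is that a reading is being labelled by the most recent event when an older, bigger one could also explain it. When material emerges in irregular bursts, a late remnant of a large input can equal the main output of a small one.

Your 0.2 would arrive seven days after the 2 g. You might be plotting that dose twice, and crediting 50 mg with a response it never produced.

So you couldn't draw that conclusion. Gram doses can give renewed positives at a week or beyond, despite days of negatives, and 0.2 µg/g fits either source. Provisionally, allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Your reading lies in both windows, so report that its timing fits the new dose but delayed excretion cannot be excluded. To compare concentrations, start with over a week gluten-free and negative stools, give the 50 mg, and wait about four days before the 2 g.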